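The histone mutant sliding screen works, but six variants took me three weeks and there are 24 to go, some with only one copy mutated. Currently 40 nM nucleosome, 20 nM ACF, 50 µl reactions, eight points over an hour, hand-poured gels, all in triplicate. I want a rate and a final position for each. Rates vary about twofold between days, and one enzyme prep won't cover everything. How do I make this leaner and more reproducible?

I would shrink the reactions, run variants in parallel, and express every rate relative to a wild type run alongside it. That should cancel much of the daily variation.

Keep 40 nM nucleosome and 20 nM ACF, but use 15 µl reactions and quench 2 µl samples into excess competitor DNA and EDTA. That is about 10 ng of nucleosomal DNA per lane, plenty with a fluorescent label. Take six points, such as 0, 1, 3, 8, 20 and 60 minutes, adjusted to bracket your wild-type half-time. Six variants plus wild type fit in a PCR strip, so you can start and sample them with a multichannel in a thermocycler. One pass then takes four run days. Do two passes on different days, regrouping the variants, and save the third for hits and disagreements.

These changes cut enzyme use roughly fourfold, so one prep may now suffice. If not, pool preps before starting and freeze single-use aliquots. Do likewise with buffer and neutralized ATP, use one DNA batch, and cast gels together or buy precast ones after testing their resolution. Include a known slow variant in each pass, and match free DNA across samples because it competes for ACF.

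Fit the fraction leaving the starting band for the rate, and take final position from the last lane against end and centered standards. Extend anything still moving to two or three hours or beyond, so that slow is not mistaken for mispositioned. Before committing, refit your existing data with fewer points to check that the rates hold.

Run the single-copy variants as their own batch. The mutant face can sit in either orientation, which can give biphasic kinetics, so keep eight points for these, using 25 µl. For H2A or H2B mutants, adding dimer to oriented hexasomes gives a defined orientation.

If a single-copy variant could impair the acidic patch, don't score a centered band at an hour as final. ACF can carry these through the center toward the far end, which may take overnight to days with limiting enzyme. For those only, add a small 100 nM ACF time course and extend the 20 nM reaction to about 17 and 90 hours, beside a no-ATP control. Accept a position when both late samples match the excess-enzyme result.

If gels remain the bottleneck, plate-reader FRET gives rates faster, though you will still need an endpoint gel for position.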